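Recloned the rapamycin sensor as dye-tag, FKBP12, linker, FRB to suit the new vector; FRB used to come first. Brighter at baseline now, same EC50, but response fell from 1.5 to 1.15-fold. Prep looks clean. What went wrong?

Most likely the swap moved the dye away from its quencher. Tryptophan quenching needs close contact, and FRB has four tryptophans, whereas FKBP12 has just one, largely buried. A brighter baseline with unchanged EC50 fits normal binding with little quenching left to relieve.

I'd restore dye-tag, FRB, linker, FKBP12 in the new vector, keeping the original junctions. If the order must stay, move the dye to just before FRB or to its C-terminus, trying two or three short spacers. Keep to one dye, since a second in the linker can add quenching that rapamycin doesn't release.

Check too whether recloning changed the residues around the tag, and scan an unstained gel for fluorescence at the front, since free dye escapes Coomassie and needs another desalting.

To confirm, compare both versions in buffer and 6 M guanidine, correcting against free dye. If quenching was lost, the old one will brighten considerably more.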